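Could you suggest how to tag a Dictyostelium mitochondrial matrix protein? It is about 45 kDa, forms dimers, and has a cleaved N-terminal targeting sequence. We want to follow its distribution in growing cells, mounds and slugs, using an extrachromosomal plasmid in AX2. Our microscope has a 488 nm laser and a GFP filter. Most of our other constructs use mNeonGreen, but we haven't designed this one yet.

You are asking one label to report faithfully across several cell states. As cells differentiate, they can change how they handle the label itself, and any loss then looks like the behaviour of the protein attached to it. Which end of the label is exposed may matter too.

Your targeting sequence has to stay at the front, so the natural place for the fluorophore is last. With mNeonGreen there, you might see bright mitochondria in growing cells, faint ones in slugs, and conclude that development clears your protein away.

In Dictyostelium, mNeonGreen whose own C-terminus is free can lose most of its fluorescence by the slug stage. Degradation is suspected but unproven, experience differs between labs, and I can't say whether import into mitochondria would protect it. For a partner that tolerated an N-terminal tag, I would suggest mNeonGreen, linker, partner. For yours, build protein, linker, Achilles. This yellow fluorophore stays bright in slugs and works with your laser and filter.

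Check it with your partner by making the mNeonGreen-last version alongside, with the same vector and promoter. At fixed settings, measure growing cells and the front and rear of about ten slugs each, subtract background, and compare the ratios of slug to growing-cell medians. A much lower ratio for mNeonGreen would implicate the tag. Confirm the Achilles fusion's location with an independent mitochondrial marker before running the series.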